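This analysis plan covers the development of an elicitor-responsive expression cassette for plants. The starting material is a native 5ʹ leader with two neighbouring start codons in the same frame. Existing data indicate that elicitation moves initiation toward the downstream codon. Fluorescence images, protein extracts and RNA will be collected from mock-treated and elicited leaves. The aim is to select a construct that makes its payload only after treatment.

The usual first candidate would be the native junction with a frameshift. It will serve only as a comparator, because ribosomes scanning past the first start still translate the payload at rest. The primary candidate will combine the frameshift with both a strong first-start context and a spacer. Either addition alone may leave background, whereas induction can survive the two together.

Construction will follow five steps.

1. We will retain the full leader and begin the payload at the second start, omitting native downstream coding sequence.
2. We will place an adenine-rich consensus, with a purine at −3, directly before the first start.
3. We will insert five histidine codons, totalling 15 nucleotides, between the starts.
4. We will add one base and verify that the native gap plus 16 is not divisible by three.
5. We will reject junctions with an extra start, or with a decoy-frame stop before the payload that could allow reinitiation.

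The primary comparison will set this candidate against frameshift-only, context-only and spacer-only versions under both treatments. In-frame counterparts will provide positive controls. Resting expression will be assessed first, by immunoblot or luciferase as well as imaging. A construct will pass if resting protein is undetectable and elicitation clearly raises protein without raising mRNA. If none passes, we will vary spacer length in multiples of three and adjust context strength.

Background after agroinfiltration will be interpreted cautiously, since it may reflect immune activation by Agrobacterium or the host species. Final selection will use stable lines, which will also be scored for tissue damage and seed yield.

The design's support is largely qualitative and confined to one leader of unknown mechanism, so 15 nucleotides is not an established optimum. It may not suit leaders governed by upstream open reading frames or downstream hairpins, and we will preserve such elements wherever evidence shows they are needed.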